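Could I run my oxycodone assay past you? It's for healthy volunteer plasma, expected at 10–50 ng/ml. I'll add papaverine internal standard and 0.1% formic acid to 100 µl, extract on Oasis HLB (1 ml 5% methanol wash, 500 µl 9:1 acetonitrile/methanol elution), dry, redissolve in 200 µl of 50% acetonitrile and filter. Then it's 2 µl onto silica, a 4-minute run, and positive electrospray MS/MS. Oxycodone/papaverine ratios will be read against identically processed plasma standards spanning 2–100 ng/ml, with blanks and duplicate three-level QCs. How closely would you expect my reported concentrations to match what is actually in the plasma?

Let's ask what this kind of method relies on. HLB extraction with plasma calibration assumes ordinary protein and lipid levels, a stable analyte that reaches the sorbent, and samples that behave like the standards. Healthy volunteer plasma fits well, and oxycodone is stable and only moderately protein bound. At 10 ng/ml we start with 1 ng and inject about 10 pg before losses, which is comfortable for a typical triple quadrupole.

We might worry that acid protonates oxycodone and weakens its retention, so that it washes off more readily than the more lipophilic papaverine. But HLB retains moderately polar bases reasonably well, and 5% methanol is a gentle wash. Even if we recovered only 70%, the identically processed standards would lose the same fraction. To bias the answer, recovery would have to differ between samples and standards, and we have little reason to expect much of that with such a small load.

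Papaverine is also not an isotopic match, so it may elute at a different time and experience different ion suppression. Pooled QCs would not reveal a donor who differs from the pool. To be 20% wrong, though, we would need that donor's plasma to shift the oxycodone/papaverine response ratio by 20%. After cleanup, we are injecting the equivalent of just 1 µl of normal plasma, so differences of a few percent to perhaps 10% are more plausible. Spiking several individual plasma lots during validation would put a number on that.

With blanks clean and QCs passing, we should expect the reported values to match the true total plasma oxycodone concentrations to roughly 10 to 15%, often better, with no substantial systematic bias. Our 10–50 ng/ml samples sit well inside the calibration range, and we can run the assay as described.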